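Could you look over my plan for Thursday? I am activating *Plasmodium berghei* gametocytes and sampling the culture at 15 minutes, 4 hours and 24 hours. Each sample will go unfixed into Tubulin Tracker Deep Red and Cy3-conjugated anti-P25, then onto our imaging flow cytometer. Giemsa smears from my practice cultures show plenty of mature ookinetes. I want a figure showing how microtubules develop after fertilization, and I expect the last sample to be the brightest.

Change the preparation of your 24-hour sample, or it will probably be the dimmest. Male gametes and 4-hour zygotes take up this dye directly, but intact ookinetes give little or no signal despite having about 60 subpellicular microtubules. The dye apparently cannot get in, so they need brief permeabilization.

1. Make enriched PBS by supplementing PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.
2. Harvest, disperse ookinete clumps through a 26-gauge needle, and set aside an aliquot to stain untreated.
3. **Give the remaining 24-hour cells 250 µg/mL L-α-lysophosphatidylcholine in enriched PBS for 2 minutes, then wash in enriched PBS.** Your two early samples can skip this.
4. Stain with Tubulin Tracker at 1:2000 and your anti-P25 in enriched PBS for 45 minutes at room temperature.
5. Resuspend in calcium- and magnesium-free Dulbecco's PBS, filter through 40 µm mesh and acquire.
6. Find females, zygotes and ookinetes by P25, then circularity and aspect ratio, without using the tubulin channel. Round positive cells at 24 hours may be unfertilized females or arrested zygotes.

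Look for peripheral staining that appears in treated ookinetes and is missing from the untreated aliquot. Do make that check, because the evidence is limited and results differ between labs. Only some cells will label, so report the fraction. If it is very low, vary concentration and exposure, and take the mildest condition that gives signal and preserves shape.

Build your figure around the change from a discrete focus to a peripheral array. Brightness depends partly on dye entry and cannot tell you which stage has more polymer. Confirm any apparent defect by fixed-cell immunofluorescence or electron microscopy, and call the treated cells "unfixed" in your legend, since their viability and motility are unverified.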